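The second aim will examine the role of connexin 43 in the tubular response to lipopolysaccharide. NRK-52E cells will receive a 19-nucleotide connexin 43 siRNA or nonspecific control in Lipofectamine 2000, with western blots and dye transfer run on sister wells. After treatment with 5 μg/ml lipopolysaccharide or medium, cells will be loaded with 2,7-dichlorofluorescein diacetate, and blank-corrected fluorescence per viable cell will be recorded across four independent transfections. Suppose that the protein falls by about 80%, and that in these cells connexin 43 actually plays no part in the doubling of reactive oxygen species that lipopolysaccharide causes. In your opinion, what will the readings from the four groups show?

An NRK-52E cell first takes up lipid complexes, experiences some transient membrane stress, and loses most of its rapidly turned-over connexin 43 during the next day or two. Control cells experience the same lipid exposure. The targeting sequence could also silence unintended transcripts, but changing the answer would require a substantial effect on lipopolysaccharide signalling, oxidant production or antioxidant capacity. Most off-target repression is modest, and nothing here points to those pathways. A second sequence would help investigate an unexpected difference, but there is no reason to predict one.

The cell then encounters lipopolysaccharide. It is less well coupled to its neighbours but, by the stated assumption, mounts the same oxidant response. During loading, its esterases cleave and trap the probe, which becomes fluorescent on oxidation. This probe is small enough to cross connexin channels, so knockdown could conceivably improve retention and inflate the signal. However, movement through gap junctions only redistributes dye within the measured population. Escape through hemichannels would have to remove a sizeable share of the dye, and although inflammatory stimulation can increase their opening, normal extracellular calcium keeps them mostly closed. Brief washes and prompt reading in calcium-containing buffer should leave little difference in retention, with the cell still in its stimulated state. Normalising per viable cell accounts for modest cell loss.

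The four groups should therefore form two matching pairs. With medium-treated control siRNA cells set to 1, the readings should be roughly 1 for control siRNA with medium, 2 for control siRNA with lipopolysaccharide, 1 for connexin 43 siRNA with medium, and 2 for connexin 43 siRNA with lipopolysaccharide. Sister wells should show reduced protein and dye transfer, while the doubling of fluorescence remains intact.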